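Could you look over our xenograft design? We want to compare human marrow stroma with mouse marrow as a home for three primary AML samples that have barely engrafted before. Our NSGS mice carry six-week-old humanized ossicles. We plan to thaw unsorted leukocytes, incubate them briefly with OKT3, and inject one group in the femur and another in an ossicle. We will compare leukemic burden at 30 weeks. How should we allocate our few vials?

Replace both local injections with intravenous delivery, and compare ossicles with marrow within each mouse. OKT3 pretreatment that controls T cells intravenously can fail in either bone or ossicle. With weak leukemia, the survivors can cause graft-versus-host disease before a graft establishes, cutting both groups short. Circulating AML colonizes ossicles about as well as locally injected AML, even without irradiation.

Incubate with 1 µg OKT3 per million cells for 15–30 minutes, and inject 0.4–1.0 million unwashed cells per mouse. Include mice without ossicles. Monitor weight and health, and stain blood monthly. Score at least 1% human CD45-positive cells bearing CD33, CD34 or CD14 as engraftment. At least 1% bearing CD3 means T-cell expansion and calls for closer welfare checks.

At 30 weeks or a humane endpoint, analyze each ossicle and the marrow separately, even if blood is negative, and confirm patient mutations in sorted blasts.

If local delivery is indispensable, physically remove T cells first. Evidence is limited and laboratories report mixed results, so check this advice by following CD3 in your own weak samples.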